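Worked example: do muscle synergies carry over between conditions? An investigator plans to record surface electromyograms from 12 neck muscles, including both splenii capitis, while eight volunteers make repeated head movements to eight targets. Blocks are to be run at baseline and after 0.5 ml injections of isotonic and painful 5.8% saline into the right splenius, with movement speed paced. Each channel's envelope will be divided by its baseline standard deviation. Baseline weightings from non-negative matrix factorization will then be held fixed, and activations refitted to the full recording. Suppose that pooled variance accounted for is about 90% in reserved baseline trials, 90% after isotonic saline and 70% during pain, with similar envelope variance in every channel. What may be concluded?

We have 20 percentage points of lost fit to explain. Could the injected muscle supply them alone? Scaling by baseline standard deviation could magnify a quiet channel, but variances are similar here, so each holds about a twelfth, or 8%. Losing that channel's fit entirely costs about 7.5 points. Even confidently predicting an unrelated signal there costs only roughly 15, and refitting would reduce that. One channel is therefore an implausible explanation.

What else does the injection do? The needle injures a few fibres and the fluid distends the tissue, but isotonic saline shares both effects and leaves us at 90%. The extra salt raises local conductivity and may disturb nearby fibres, but 0.5 ml should mainly affect the channel we have already considered.

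Could the electrodes drift as sweat collects beneath them? We would need major distortion in several channels, which is unlikely given their comparable variances and the stable isotonic fit. Pacing also limits speed differences.

We can conclude that baseline synergies carry over to new trials and isotonic injection, but describe coordination during pain substantially less well, with changes extending beyond the injected muscle. Refitting without the right splenius and inspecting each channel's residuals will show where those changes lie.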